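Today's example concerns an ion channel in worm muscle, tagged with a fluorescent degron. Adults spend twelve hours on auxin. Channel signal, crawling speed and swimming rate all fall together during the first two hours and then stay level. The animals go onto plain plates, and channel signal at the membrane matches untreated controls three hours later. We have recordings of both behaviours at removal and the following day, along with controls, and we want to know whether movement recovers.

The usual analysis takes removal as the low point and reads what follows as recovery. That goes wrong when a behaviour lags far behind protein loss and the protein stays scarce after washout. Under those conditions, something that looked healthy at removal can fail the next day.

Now look at our channel. Both behaviours fell along with it and had levelled off ten hours before treatment ended. The channel was also back within three hours. Neither behaviour has a response still pending, and there is no long stretch of continued depletion. We can go ahead with the ordinary analysis.

First, calculate crawling speed and swimming rate for each animal, using the same tracking settings throughout. Average within plates, and treat independently handled plates as your replicates.

Second, check the baseline. Compare untreated tagged worms with and without TIR1, as you would in any degron experiment, so that you know whether your controls move normally.

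Third, divide the treated mean by the mean of untreated worms of the same strain and age. Do this for each behaviour at each time, because movement changes as adults get older. One minus that ratio is the deficit.

Fourth, subtract the next day's deficit from the deficit at removal, and divide by the deficit at removal. That gives the fraction recovered. Zero means no improvement, and one means a return to the control level.

Fifth, put a confidence interval on that fraction, using the variation among replicates. To claim full recovery, you need an interval narrow enough to exclude a remaining deficit that you would care about.

Finally, report crawling and swimming separately. If both return to control levels, conclude that the movement defects caused by this exposure are reversible. The recordings we already have are enough to answer the question.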